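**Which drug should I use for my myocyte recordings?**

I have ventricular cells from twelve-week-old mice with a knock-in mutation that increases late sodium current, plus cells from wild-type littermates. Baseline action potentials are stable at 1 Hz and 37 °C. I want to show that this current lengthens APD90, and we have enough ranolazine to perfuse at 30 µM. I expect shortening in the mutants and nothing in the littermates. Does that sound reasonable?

**Best answer:** Use 10 µM eleclazine, and treat both genotypes. In mouse ventricular cells, 30 µM ranolazine inhibits late sodium current yet prolongs APD90. Negligible IKr does not protect you, presumably because the drug affects other currents too.

Eleclazine is more selective. Expect it to shorten APD90 in your littermates as well, since basal late current appears to influence normal repolarization. Compare genotypes using each cell's 100 × (drug − baseline)/baseline. These expectations rest on sparse evidence, so confirm them in a pilot with time-matched vehicle controls.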